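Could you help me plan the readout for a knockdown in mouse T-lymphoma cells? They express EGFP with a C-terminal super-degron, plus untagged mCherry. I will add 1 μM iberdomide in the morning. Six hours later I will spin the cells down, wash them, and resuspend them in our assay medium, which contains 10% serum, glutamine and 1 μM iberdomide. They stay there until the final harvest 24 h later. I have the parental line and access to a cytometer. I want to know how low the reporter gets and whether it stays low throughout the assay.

The green signal in each cell reflects a balance between synthesis and destruction. Iberdomide brings the tag to cereblon, which speeds destruction and pushes EGFP down to a low steady level. Untagged mCherry escapes this and serves as a reference for expression.

A micromolar dose would be a concern if you were moving the cells into drug-free medium to restore the protein. After 100 nM or more, the signal rises at 3 h and slips back by 6 h, which is why recovery experiments start near 10 nM. Your assay medium contains the full dose, however. The wash is just a medium change within a continuous treatment, so an ordinary depletion time course will do.

1. Split the culture into replicate drug and vehicle wells with matched DMSO concentrations. Grow parental cells alongside them to measure background.
2. Take a starting sample, then treat with 1 μM as planned.
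3. At 6 h, wash every culture in the same way and resuspend promptly. Give the controls assay medium made with DMSO in place of iberdomide.
4. Sample at the medium change and at intervals afterward, such as 3, 6 and 24 h. Keep the cytometer settings constant and record viability.
5. Gate on live, single, mCherry-positive cells and export the geometric means of both colors.
6. Work out (EGFP − background)/mCherry for each sample. Divide by the vehicle value from the same harvest to obtain the fraction remaining.
7. Plot that fraction over time, showing each replicate, and check that it stays below whatever level your assay can tolerate.

Expect somewhat less than a tenth of the signal to be left at the medium change. The later samples will show directly whether that depth is maintained. If it is, report sustained depletion under continuous iberdomide.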